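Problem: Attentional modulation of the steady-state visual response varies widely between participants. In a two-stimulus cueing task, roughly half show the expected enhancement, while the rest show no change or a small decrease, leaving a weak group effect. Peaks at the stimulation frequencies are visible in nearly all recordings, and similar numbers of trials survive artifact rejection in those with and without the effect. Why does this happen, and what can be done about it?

Most likely, a modest effect is being measured with too much noise. A visible peak shows that the response is reliable, but a 10 to 20% change in it takes far more data to resolve. First correlate the attention effect between odd and even trials across participants. Poor agreement points to noise, calling for more trials and comparisons within each frequency. Good agreement suggests one of these systematic causes, though the first is worth checking either way.

- The electrodes may miss the effect. Modulation is often stronger over contralateral occipitotemporal sites than at Oz, and anatomy varies. With lateral stimuli it may even be ipsilateral while the response peaks contralaterally, though how often is unclear. Inspect attended, unattended and difference topographies, and run a cluster-based permutation test across the scalp. Then choose individual channels or spatial filters by their attention effect, using independent trials.
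- Participants may use different strategies. Some attend to both stimuli, while others glance at the target and inflate their effect. Check gaze and behavioural cueing effects, enforce fixation, and titrate accuracy to about 80% with distractors on the uncued side.
- The tags may overlap alpha. Attention reduces contralateral alpha, which can cancel the enhancement. Suspect this if the effect improves when you average phase-aligned trials before the FFT, and move the tags to around 15 Hz or higher.
- The window may start too early. Exclude the first 500 ms after the cue, while attention is shifting.

If the variation persists, retest a subset on another day to see whether it is a stable trait, and power the next study for the smaller effect. Don't exclude people for lacking enhancement, as that biases the result.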